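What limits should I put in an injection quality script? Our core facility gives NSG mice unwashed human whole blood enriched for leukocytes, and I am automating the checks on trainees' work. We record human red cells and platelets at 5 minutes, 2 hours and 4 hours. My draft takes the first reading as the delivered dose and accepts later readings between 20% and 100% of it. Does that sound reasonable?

Human cells are already partly sequestered 5 minutes after injection, so with your preparation the first reading sits in a trough. Red cells and platelets then tend to exceed it over the next few hours, apparently by re-entering the blood. Your script would fail good injections.

Remove the 100% ceiling, stop labeling that reading "delivered dose", and make the expected curve rise without dipping first. Too little is known to set a universal upper limit. Instead, co-inject about 20 µl of washed fluorescent mouse red cells, and accept rises when that tracer holds steady.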